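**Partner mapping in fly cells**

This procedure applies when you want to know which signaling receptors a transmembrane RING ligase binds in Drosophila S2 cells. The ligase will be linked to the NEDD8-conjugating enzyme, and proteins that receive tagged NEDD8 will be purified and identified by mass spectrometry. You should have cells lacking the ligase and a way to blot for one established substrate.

1. Make short, RING-free cytosolic fusions alongside the full RING deletion. With mammalian AMFR, the long form is expressed but labels poorly, for unknown reasons, while short CUE-containing forms label even a membrane-anchored substrate.
2. Compare them side by side against the unfused ligase, because that ranking isn't established for fly ligases.
3. Blot for expression, total NEDD8 conjugates and modification of your established substrate, since extra conjugates alone may be background.
4. Screen fusions of either length that both increase conjugates and modify the substrate. Redesign if none does.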